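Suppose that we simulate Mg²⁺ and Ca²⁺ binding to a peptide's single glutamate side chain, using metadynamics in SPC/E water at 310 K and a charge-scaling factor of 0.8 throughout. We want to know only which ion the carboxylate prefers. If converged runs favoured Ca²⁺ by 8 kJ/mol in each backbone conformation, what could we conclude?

Two unlike candidates share one default here, and a default tends to understate whichever it fits less well. Thus the standard buffer for encasing proteins in silica serves basic proteins but can make acidic ones seem impossible to capture.

To produce a false winner, though, the handicap must fall on the loser. At carboxylates, a factor of 0.8 describes Mg²⁺ acceptably but can underbind Ca²⁺, giving magnesium a spurious lead of about 3 kJ/mol. In this case calcium wins. The error may well be present, but removing it would only widen the margin.

We can therefore take the ranking at face value. Since the question concerns only the direction of the preference, no further runs are needed, and we report that the simulations predict a site favouring Ca²⁺.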